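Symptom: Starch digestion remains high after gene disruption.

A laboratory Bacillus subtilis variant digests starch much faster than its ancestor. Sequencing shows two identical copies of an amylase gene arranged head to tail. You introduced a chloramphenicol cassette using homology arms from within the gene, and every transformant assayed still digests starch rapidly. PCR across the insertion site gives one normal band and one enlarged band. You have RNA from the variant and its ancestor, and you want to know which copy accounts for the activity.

Possible cause: All your transformants may carry the cassette in the same copy. Identical sequence does not guarantee equal recovery, and the copy that drives the activity may never have been disrupted. Your two bands look the same whichever copy was hit, so do not conclude that the copies are redundant.

1. Locate every insertion. This is the essential check. Pair a primer beyond the insertion site with one upstream of the duplication to read copy one, and with one spanning the new junction to read copy two. The disrupted copy gives the enlarged product. Confirm that the duplication remains.

2. Count each class in about a dozen clones from independent transformations, since colonies sharing a culture may be siblings. If both occur, compare their activities directly.

3. If one class is absent among n clones, calculate the 95% upper bound on its share as 1 − 0.05^(1/n). Twelve clones give 22%. At a true share q, a 95% chance of recovery requires ln(0.05)/ln(1 − q) clones, which is 299 at 1%. The share could also be zero.

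4. Look for reasons the copies might differ. Check whether the junction places copy two behind a strongly transcribed gene, in the same orientation and without a terminator. Measure amylase RNA as well, since dosage alone predicts only about a doubling.

5. Instead of picking more colonies, try an arm anchored in sequence specific to the missing copy's position. This remedy is unproven, so map the new clones too.

6. Compare reporters with no promoter, the native promoter, and the junction region plus that promoter. Monitor growth, because reporter burden can distort the comparison.

Report only the disrupted copy as dispensable in your assay. Excess RNA and a stronger junction reporter implicate copy two, but necessity requires its knockout. Failure to recover that mutant does not show that it is lethal.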